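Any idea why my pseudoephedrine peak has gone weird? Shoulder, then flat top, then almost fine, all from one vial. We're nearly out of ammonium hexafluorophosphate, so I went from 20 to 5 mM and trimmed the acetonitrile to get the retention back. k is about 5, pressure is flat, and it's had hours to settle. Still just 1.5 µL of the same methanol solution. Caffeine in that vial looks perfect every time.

My best bet is that 5 mM leaves too little hexafluorophosphate to withstand the injection. With so little counterion, even 1.5 µL of methanol can distort a peak differently each run, despite a healthy k. The mechanism is unsettled, but methanol may disturb the reagent adsorbed on the column, and pseudoephedrine depends on that layer while neutral caffeine doesn't. The disturbance can also travel as a system peak, possibly invisible, which may now overlap pseudoephedrine so that tiny shifts change its shape.

Try these with three injections each:

1. Inject the same mass dissolved in mobile phase. If the peak stays sharp, keep that diluent. Diluting fivefold with the aqueous component and injecting 7.5 µL is a quick approximation.
2. If you must keep methanol, try 0.5 µL to shrink the disturbance, provided sensitivity and area precision allow.
3. Inject methanol alone and watch at low wavelength for a dip or bump near pseudoephedrine. Run it long, since a late disturbance can land in the next injection. Shift the acetonitrile by a couple of percentage points for an overlap, or extend the run for a late arrival.
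4. Inject 1.5 µL of a fivefold dilution in methanol. Improvement suggests overload, which comes sooner with less counterion, so load less. Overload alone should give a consistent shape, though.

The surest fallback is 20 mM with the original acetonitrile, and 250 mL takes only 0.82 g. For UV work, sodium or potassium hexafluorophosphate at the same molarity and pH should substitute well after a suitability check. Confirm any fix by overlaying about six injections at your highest concentration. Don't quantify from the distorted runs.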